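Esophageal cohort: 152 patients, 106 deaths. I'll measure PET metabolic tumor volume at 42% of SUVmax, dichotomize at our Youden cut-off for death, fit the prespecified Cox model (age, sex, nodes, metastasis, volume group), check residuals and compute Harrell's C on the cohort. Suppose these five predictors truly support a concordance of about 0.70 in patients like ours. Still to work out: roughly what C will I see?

I'll begin with what Harrell's C responds to, which is how often the model gives the higher risk score to the patient who dies first in a comparable pair. Real prognostic information raises it, but so does any chance pattern that the model has learned from these same patients.

My main concern is therefore that I'm using the deaths to choose the cut-off, fit the coefficients and score the result. To change my reading, that would have to add something like 0.05. With 106 deaths and about five coefficients, I have roughly 20 events per coefficient and no variable selection, so I'd estimate optimism from fitting at around 0.01 to 0.02. The Youden search acts like a few extra parameters on just one predictor, adding perhaps another 0.01.

What would I see if volume carried no information at all? The search would still find a flattering split, and its hazard ratio and p-value could mislead me. But the overall C would rise only slightly above that of the clinical predictors, because a weak chance term reorders few pairs once nodes and metastasis have spread patients out. Here the real concordance is stipulated to be 0.70, so noise has limited room to contribute.

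I also wonder about losing information by dichotomizing. If the 0.70 assumes continuous volume, the split might cost roughly 0.01, partly offsetting the optimism. Both effects are comparable to or smaller than sampling error, which I'd put at roughly 0.03 for this cohort.

I'd expect an apparent C of about 0.71 to 0.72, with most cohorts of this size falling roughly between 0.66 and 0.77. Bootstrapping the whole procedure, including the cut-off search, should bring it back to around 0.70 on average.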